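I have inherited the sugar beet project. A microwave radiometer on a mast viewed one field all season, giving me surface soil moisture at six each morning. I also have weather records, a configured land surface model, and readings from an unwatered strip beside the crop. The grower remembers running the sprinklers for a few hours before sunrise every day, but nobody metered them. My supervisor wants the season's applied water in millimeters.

Most people would feed the model a constant trickle and raise it until the soil matched the radiometer. I expect that to overshoot. Concentrated watering can leave modeled soil wetter than the same volume spread around the clock, probably because less evaporates. The mean itself shifts, which a linear reservoir calculation would never show. Since 0.01 cm³/cm³ can be worth 20% or more of the total, I could end up about half too high. Measuring from a mast does not help, because the error is in the model's water input.

My plan therefore starts with timing.

1. I will simulate equal totals under predawn and constant watering, then compare mean moisture at 6 a.m. Varying the total gives S = Δmoisture/Δirrigation. The shortcut's error is roughly (predawn moisture − constant moisture)/S.
2. Every candidate run will receive water during the grower's hours. If he is unsure of them, I will repeat the estimation for each plausible timetable and report the spread.
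3. I will look for model–radiometer offsets on the unwatered strip. Rescaling the beet readings to an unirrigated model's climatology would erase the irrigation, so I will avoid that.
4. I will draw about 100 amounts for each 20-day window, since initial moisture tends to dominate windows under about 10 days. The range should not stretch far more above the likely amount than below it, or noise will push the estimate upward.
5. Each run gets the weight exp(−Σ(observed − simulated)²/(2σ²)), summed across the window, with σ the radiometer's error standard deviation in moisture units. After normalizing, I will take the weighted mean water input, deduct observed rain, and resample states for the following window.
6. I will retrieve known synthetic totals using right and wrong timetables, adjusting the window length accordingly. I must inspect seasonal bias, because weekly correlation can stay excellent despite an inflated total.

The effect has not appeared consistently across labs, and my rough sizes come from a single model and site. Steps 1 and 6 will show whether it holds here.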